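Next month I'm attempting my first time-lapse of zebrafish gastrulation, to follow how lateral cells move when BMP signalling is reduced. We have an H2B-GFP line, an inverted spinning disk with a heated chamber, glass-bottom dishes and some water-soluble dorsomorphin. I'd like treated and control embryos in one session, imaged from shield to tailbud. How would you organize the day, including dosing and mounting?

I'd dose at about 3 hpf, mount at 5 hpf and image from 6 to 10 hpf, so that BMP is already reduced by shield. Use separate dishes or a divided one, since dorsomorphin diffuses through agarose.

- The week before, test 5, 10 and 20 μM on dechorionated embryos, choose the lowest dose that reliably dorsalizes, and rehearse mounting.
- That morning, equilibrate the chamber to 28.5°C, measured in a dish, and collect a 15-minute spawning.
- Dechorionate both groups on agarose before dosing. Don't leave this until mounting, because water-dissolved dorsomorphin dihydrochloride can be much less effective with chorions on, probably because less reaches the embryo. Use glass pipettes and keep embryos submerged.
- Mount four or five per group in 0.3 to 0.5% low-melting agarose cooled to about 32°C, as stiffer gels can impede epiboly. Include drug in the treated agarose and overlying E3.
- Aim for a lateral side against the glass. The shield only appears around 6 hpf, so mount spares and select those with it in profile.
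- With a 20× objective, start with 100 to 150 μm stacks at 2 to 3 μm steps every two minutes, using low laser power. Drop positions if the cycle runs over.

Keep unmounted siblings from both groups and score them the next day to confirm the drug worked. If imaged controls lag behind theirs, reduce the light or switch to agarose wells. Record each shield's position so you can measure movement towards dorsal.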